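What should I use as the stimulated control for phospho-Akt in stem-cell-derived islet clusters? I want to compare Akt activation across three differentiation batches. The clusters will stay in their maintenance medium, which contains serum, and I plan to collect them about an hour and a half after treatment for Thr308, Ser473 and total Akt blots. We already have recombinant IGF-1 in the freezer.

IGF-1 may do, but test it before relying on it. In cultured islets from non-diabetic human donors, it can leave both sites near baseline after 90 minutes in serum, while giving it with the insulin sensitizer MSDC-0160 raises both. A flat lane therefore needn't mean a bad batch or a bad antibody. Nobody knows the cause, labs get different results, and the rescue isn't established in stem-cell-derived clusters, so check yours.

Split each batch among vehicle, IGF-1, MSDC-0160 and the two together, and treat for 90 minutes in your usual medium. Pilot the doses, looking for a rise at both sites. Sonicate in lysis buffer with phosphatase and protease inhibitors, divide phospho-Akt by total Akt, and compare treatments within each batch. Confirm that LY294002 pretreatment abolishes the rise, to show that it depends on PI3K.

If IGF-1 works reproducibly by itself, use it by itself. If nothing works, test the ligand and blot in cells known to respond. If only the pair works, make the pair your stimulated control.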